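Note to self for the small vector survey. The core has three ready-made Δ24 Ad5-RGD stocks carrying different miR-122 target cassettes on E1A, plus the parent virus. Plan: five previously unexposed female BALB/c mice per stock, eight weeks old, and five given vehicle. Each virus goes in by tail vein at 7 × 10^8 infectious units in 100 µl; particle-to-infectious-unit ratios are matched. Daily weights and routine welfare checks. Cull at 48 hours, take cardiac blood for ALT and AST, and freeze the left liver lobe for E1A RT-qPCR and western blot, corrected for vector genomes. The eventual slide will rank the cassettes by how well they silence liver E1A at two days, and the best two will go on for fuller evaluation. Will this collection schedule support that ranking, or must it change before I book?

The schedule fails if 48 hours is too early to see E1A or too late to keep the groups intact. Intravenous Ad5 goes largely to the liver, and the RGD insertion doesn't abolish that. E1A is expressed within hours, and miR-122 is already abundant in adult hepatocytes, so I'm not waiting for silencing to develop. Human adenovirus replicates poorly in mice, but I only need expression from incoming genomes.

Could I lose the parent group early? E1A injures liver as well as being my readout, and the capsid provokes inflammation. Assuming a typical 10 to 30 particles per infectious unit, I'm giving about 0.7 to 2 × 10^10 particles. That may raise transaminases, but I wouldn't expect deaths or extensive necrosis by two days. Matched ratios equalise the capsid burden, the mice have no prior immunity, and daily checks cover an unexpected reaction.

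The injection could itself stress the liver if it were large, but 100 µl is far below a hydrodynamic volume, and the vehicle group covers the buffer. Cardiac puncture can add AST through muscle damage or haemolysis, but I have ALT alongside it, and neither determines the ranking.

The cassettes could also soak up miR-122. Given its abundance, saturation seems unlikely at this dose, and any resulting leak would be part of the performance I'm ranking. Vector DNA can serve as a PCR template as well as my denominator, but ordinary DNase treatment and no-RT controls deal with that at any time point. Two excellent cassettes might tie near the detection limit, which hardly matters when two go forward.

None of this gives me a reason to move or add a cull. I'm confident the schedule supports a two-day ranking, so I'll book it as written.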